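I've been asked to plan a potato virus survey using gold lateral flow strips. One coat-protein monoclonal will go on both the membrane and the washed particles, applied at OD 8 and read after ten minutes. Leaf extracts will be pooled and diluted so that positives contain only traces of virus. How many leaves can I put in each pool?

The usual worry is the high-dose hook, but that takes excess antigen, and these pools will have very little.

What catches my eye is that two binders need the same sites, and one gets there early and in bulk. With a fixed supply, the latecomer can go short. Something similar possibly happens with the drug transporter OCT1, where a second substrate, added to hasten export of the first, may build up inside the cell and block its way out.

My conjugate could coat the scarce virus so fully that the line can't grip it. I'd then settle for needlessly small pools, or miss infected plants in large ones. For a plant virus this is only a suspicion. Masking is inferred from animal viruses, and some labs' strips improve with more gold.

Still, using one antibody twice means that raising either loading or conjugate dose could cost me signal despite washing. I'll cross 0.5, 1, 1.5 and 2 times the minimum stabilizing loading with OD 0.5–8 at one volume, running weakly positive and healthy sap in duplicate. Fading as detector rises would point to masking. With the strongest stable, clean condition, I'll dilute infected sap into healthy sap and size the pools safely within the last reliably positive dilution.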